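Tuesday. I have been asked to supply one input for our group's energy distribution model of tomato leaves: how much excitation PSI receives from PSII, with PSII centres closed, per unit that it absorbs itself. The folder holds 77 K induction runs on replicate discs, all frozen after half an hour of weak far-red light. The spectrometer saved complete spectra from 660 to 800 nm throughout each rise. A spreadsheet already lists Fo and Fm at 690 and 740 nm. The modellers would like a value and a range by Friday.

The number they want is S/(1 − S), where S is the fraction of PSI fluorescence at Fm due to spillover. Any error in S will be magnified.

I could take S as the ratio of the spreadsheet's two Fv/Fm values, but that treats 740 nm as pure PSI. PSII emits a slowly fading tail across this whole region, and its Fv/Fm is about 0.8 against PSI's 0.2, so a little of it looks like a lot of spillover. Overlooking a 15% share would inflate the model input by more than half. Moving to 780 nm cannot rescue me, because the PSI band dies away before the tail does. I need the full spectra.

1. I will confirm that every disc had the same far-red treatment, and label the result State 1, since spillover is lower in State 2.

2. I will extract the Fm spectrum and compute R = (Fm − Fo)/Fm at 690 nm and at 730, 740, 750, 760, 770 and 780 nm.

3. My PSI wavelength will be wherever R bottoms out, probably around 750 nm.

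4. For the PSII share left there, I will write γ(λ) = (a + bλ)/Fm(λ) and fit R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI across 730–780 nm. Least squares gives a, b and RI, the Fv/Fm of PSI alone.

5. I will accept the fit only if it follows the dip, puts RI under all observed R values and keeps γ between zero and R/R690. Refitting with a gently curved, declining tail may move γ by a few hundredths. A shouldered template from isolated PSII is a poor description of leaves, so I will avoid it.

6. At my chosen wavelength, I will calculate S = (R/R690 − γ)/(1 − γ), then S/(1 − S), repeating both for γ from 0 to 0.20.

My covering note must say that γ is fitted, and that I assume pure PSII at 690 nm, wavelength-independent Fv/Fm for each photosystem and constant intrinsic PSI fluorescence during induction.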